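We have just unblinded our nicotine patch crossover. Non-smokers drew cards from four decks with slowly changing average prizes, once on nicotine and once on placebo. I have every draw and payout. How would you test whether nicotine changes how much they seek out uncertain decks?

Model their whole drawing history. Repetition beyond the last draw resembles caution about uncertainty, so if nicotine reduces it, you could miss lowered exploration.

Start each deck's trace at zero per session, updating H ← (1 − α)H + α·1[drawn]. Fit softmax choices on β(μ + φU + ρH), with μ from a Kalman filter and U the number of different decks tried since that deck. Give β, φ, ρ and logit α hierarchical nicotine shifts, with φ's as your target.

Evidence for masking and for the count is thin, so also cross-validate last-draw and Kalman-uncertainty versions and compare conclusions.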